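Rules fitted to typical positives reject real cases that are atypical. Microarray scores for DNA gains and losses, for example, rise with the number of probes involved. A high cutoff therefore removes true variants covering few probes, while long, faint artefacts can still pass.

Peptide searches commonly permit two sites left uncut by the digesting enzyme. After rapid digestion, many real peptides exceed that allowance and are never considered. In each case, the losses fall on one class.

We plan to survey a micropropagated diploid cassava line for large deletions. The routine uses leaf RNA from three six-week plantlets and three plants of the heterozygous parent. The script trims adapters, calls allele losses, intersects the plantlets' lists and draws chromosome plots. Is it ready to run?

The intersection is another rigid gate, and it shuts out anything not universally present. Unevenly distributed deletions would go the way of the short variants and long peptides, making the line seem more intact than it is.

Banana plantlets can be chimeric or carry different deletions, so intersection can remove even a line's main deletion. In cassava this is a suspicion, which the following changes will test.

1. Compare each plantlet separately with sites heterozygous in every parental sample.
2. Retain runs of complete or partial loss across neighbouring genes, even from one plantlet.
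3. Intersect the lists only for point markers.
4. Genotype two sites per region in DNA from dozens of plants and several organs, with parental controls.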